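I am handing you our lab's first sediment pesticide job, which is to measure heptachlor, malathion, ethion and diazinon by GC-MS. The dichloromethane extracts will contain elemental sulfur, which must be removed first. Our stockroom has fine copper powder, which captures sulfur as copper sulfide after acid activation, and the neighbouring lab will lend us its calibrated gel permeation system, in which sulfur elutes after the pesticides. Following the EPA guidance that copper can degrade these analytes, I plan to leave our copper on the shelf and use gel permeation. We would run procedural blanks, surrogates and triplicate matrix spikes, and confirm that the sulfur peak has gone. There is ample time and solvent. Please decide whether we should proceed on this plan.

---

Let's start with whether the copper really deserves to stay on the shelf. It removes sulfur because it is a reactive metal surface, and that surface has no reason to spare other compounds. Malathion, ethion and diazinon all carry sulfur on phosphorus, and heptachlor has a reactive allylic chlorine. Acid left from activation could also hydrolyse diazinon. So the guidance makes chemical sense for this list, and copper's speed buys us little when time and solvent are plentiful.

Now, what would gel permeation do besides separating sulfur? It sends early material, such as lipids and humic matter, to waste, and the bulkier organophosphates could elute near that cut. At the other end, collecting too long would let sulfur in. But the system is calibrated, sulfur is known to follow the pesticides, and your matrix spikes and sulfur check test those two boundaries directly. A heavy sulfur load that tailed forward would also show up in that check.

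The packing itself is ordinarily cross-linked polystyrene, which is fairly inert towards these compounds and commonly run in dichloromethane. I see no counterpart to copper's reactivity there. The column does dilute the extract, so we will have to evaporate more solvent, and heptachlor and diazinon could be partly lost if it went dry. That is routine concentration work, though, and the surrogates and spikes will measure any loss.

A borrowed instrument might carry the neighbours' residues or shed plasticizers, but procedural blanks pass through the same plumbing. Remaining matrix could enhance the organophosphate response in the GC inlet, which would appear as high spike recoveries and is no argument for copper. Could the spikes themselves mislead us? Fresh additions can extract more easily than aged residues, but by the cleanup stage both are the same dissolved molecules, so they are a fair test of this choice.

None of these possibilities escapes the checks you already have, and I am confident the method suits these four pesticides. Proceed with gel permeation exactly as you have planned.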